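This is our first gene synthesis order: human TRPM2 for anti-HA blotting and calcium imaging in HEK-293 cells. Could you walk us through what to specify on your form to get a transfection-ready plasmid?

Order full-length human TRPM2 with a single N-terminal HA tag in a CMV vector such as pcDNA3.1(+). Keep the C terminus native, because its NUDT9H domain is essential for ADP-ribose gating and a triple HA tag there can nearly abolish the peroxide response despite surface expression. If you need a C-terminal tag, specify one HA copy followed immediately by a stop codon, which largely preserves function but may not fully match wild type.

- For the insert, specify the canonical 1,503-residue isoform (UniProt O94759, about 4.5 kb). Human codon optimization is optional.
- Request a Kozak sequence, start codon, HA tag and short flexible linker before TRPM2, then a stop codon immediately after its last residue.
- For cloning, choose two sites absent from the insert, and confirm that the vector adds no tag.
- For preparation, select at least 100 µg of low-endotoxin, transfection-grade DNA at 1 µg/µL, with whole-plasmid sequencing.
- For controls, add empty vector and, ideally, untagged TRPM2 to confirm that your tagged channel responds normally.

Check the translated sequence on the final map before approving the order.

When it arrives, start with 1 to 2 µg per 35 mm dish, plus a tenth as much mCherry plasmid to identify transfected cells alongside Fura-2 or Fluo-4. After 24 to 48 hours, stimulate with 0.1 to 1 mM fresh hydrogen peroxide in calcium-containing buffer. Expect a band near 170 kDa, and warm blot samples to 37 °C, since boiling can aggregate membrane proteins.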